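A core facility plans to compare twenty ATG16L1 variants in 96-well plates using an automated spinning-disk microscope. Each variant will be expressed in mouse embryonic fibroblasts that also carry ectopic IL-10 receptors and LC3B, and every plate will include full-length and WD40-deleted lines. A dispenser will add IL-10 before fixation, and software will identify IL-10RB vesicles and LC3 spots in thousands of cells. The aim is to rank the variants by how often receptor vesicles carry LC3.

Question 1. What must be added to the dispensing programme, and why is imaging more cells a poor substitute?

Answer. Every line needs bafilomycin A1 before IL-10. In these fibroblasts, internalised IL-10RB barely overlaps with LC3 after ligand alone, whichever microscope records it. More cells would only measure a tiny signal more precisely. Pretreatment gives substantial overlap with full-length ATG16L1 and lower overlap without the WD40 domain, which provides a range for ranking.

The best dose and timing have not been determined. Start with 75–100 nM for one to two hours, then dispense IL-10 to 50 ng/ml for 30 minutes, with no wash between additions. Reserve some wells for the drug alone. One suitable way to finish is fixation in 100% methanol at −20°C for five minutes, followed by antibody staining.

Question 2. What should the software export, and how are the controls read?

Answer. For each cell, it should export the total number of receptor vesicles, the number that are LC3-positive, and the resulting fraction. The total matters because WD40-deleted fibroblasts have fewer early receptor vesicles with or without the drug, so reduced overlap need not indicate a defect specific to LC3. The software should also repeat the scoring with one channel displaced, to estimate chance overlap. If drug-only wells have as many LC3-positive receptor vesicles per cell as wells given both treatments, the overlap must not be attributed to IL-10.

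Question 3. When and how should the variants be ranked?

Answer. Inspect the full-length and WD40-deleted wells first. If their fractions do not separate, adjust dose or timing and repeat the plate. If they do, use that plate's controls to calculate (variant − deletion)/(full-length − deletion), so that one means full-length behaviour and zero means deletion-like behaviour. Rank the twenty variants on this score and report it as overlap under bafilomycin.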